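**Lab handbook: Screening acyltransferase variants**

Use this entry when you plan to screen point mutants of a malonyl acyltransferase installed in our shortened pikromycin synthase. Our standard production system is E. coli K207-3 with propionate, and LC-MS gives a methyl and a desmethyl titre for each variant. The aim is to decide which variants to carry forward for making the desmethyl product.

1. **Screen in K207-3 carrying Rhizobium trifolii matC and matB**, under lacUV5 downstream of ompW. These genes let cells turn supplied malonate into malonyl-CoA, whose scarcity can otherwise make a usable domain yield mostly methyl product.
2. **Keep biotin available.** Propionyl-CoA carboxylase needs it to feed the remaining modules.
3. **Grow all variants alike**, so that they are comparable. Dilute 1:100 into EZ-rich, grow at 37 °C to an OD600 near 0.6, and cool to 18 °C.
4. **Add 20 mM neutral disodium malonate**, with 20 mM propionate and 0.1 mM IPTG. Together with MatBC, this matters most, as it can move the ratio over a hundredfold.
5. **Include the parent in triplicate with and without malonate.** This shows whether your domain responds.
6. **Record both titres, molar ratio, host and feed after six days.** The ratio describes performance under those conditions and does not prove strict specificity.
7. **Retest any variant that failed on propionate alone.** That result leaves its usefulness open, so put it in the next supplemented batch.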